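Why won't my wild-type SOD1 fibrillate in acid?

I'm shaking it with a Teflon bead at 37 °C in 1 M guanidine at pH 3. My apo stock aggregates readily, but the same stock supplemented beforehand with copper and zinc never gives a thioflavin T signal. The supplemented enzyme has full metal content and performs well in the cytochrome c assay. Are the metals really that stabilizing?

They may not be. SOD1 that acquired its metals inside cells can aggregate in those conditions, so run some that has never been stripped beside your samples, and measure its occupancy.

Adding copper can permanently oxidize free cysteines, and the altered enzyme can pass both of your quality checks. To detect this, treat each of the three preparations, at 0.5 mg/ml, with 3 mM freshly made 5 kDa maleimide-PEG in 1% SDS for three hours at pH 7 and 37 °C. Reactive cysteines shift the band upward on SDS-PAGE. If the supplemented enzyme shifts less than the never-stripped one, check its intact mass for gains of 32 or 48 Da, and try labeling again after reducing it and removing the reductant.

Finally, take the metals back out. Preserved thiols together with restored aggregation would justify crediting metal binding. Failing that, draw your conclusion from never-stripped versus apo-protein, with occupancy stated.

Lost thiols would not prove that oxidation blocks fibrils, since that evidence is correlational. They would show that your samples differ in more than metals.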